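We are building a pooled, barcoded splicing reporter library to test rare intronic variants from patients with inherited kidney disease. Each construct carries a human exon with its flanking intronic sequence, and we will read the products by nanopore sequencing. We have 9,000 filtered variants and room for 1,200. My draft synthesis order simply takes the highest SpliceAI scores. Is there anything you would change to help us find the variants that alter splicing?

Divide the order into three allocations. Your reporter can only reveal what you synthesize, and branchpoint defects may score zero in SpliceAI, so reaching further down that ranking will still omit some.

For the first allocation, screen all 9,000 with BPHunter, including its predicted sites. Accept scores of 3 or higher for substitutions or deletions overlapping a branchpoint or its two upstream bases. Lead with deletions of the entire motif and changes at the branchpoint or −2, particularly where the intron has no other branchpoint.

For the second, collect variants that introduce an acceptor dinucleotide between the branchpoint and native acceptor, whatever their predicted strength.

Use SpliceAI for the third, covering other splice defects. Let family evidence and phenotype set the proportions, and never trim the merged order by SpliceAI.

Keep the native branchpoint region in each insert, and count retained introns as well as skipped exons. Include published variants of the first two classes as controls. Many candidates will be negative, and the added yield is unknown, so tally confirmed hits by allocation.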